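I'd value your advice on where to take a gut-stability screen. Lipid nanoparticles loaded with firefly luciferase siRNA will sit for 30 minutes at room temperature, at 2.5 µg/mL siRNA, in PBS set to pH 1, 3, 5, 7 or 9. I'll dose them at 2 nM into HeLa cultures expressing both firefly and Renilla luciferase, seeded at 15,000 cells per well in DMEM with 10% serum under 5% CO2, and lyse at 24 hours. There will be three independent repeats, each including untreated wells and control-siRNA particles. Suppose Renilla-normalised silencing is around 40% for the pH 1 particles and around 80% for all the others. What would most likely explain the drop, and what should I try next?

Most likely pH 1 damages the particles or their cargo, so less active siRNA reaches the cytoplasm, and I'd next find out which is affected.

Could the acid be acting on the cells instead? Your 2.5 µg/mL is roughly 190 nM siRNA, so dosing at 2 nM dilutes it nearly a hundredfold. That adds roughly 1 mM acid to DMEM containing about 44 mM bicarbonate, which will barely shift its pH. The loss therefore points to the incubation itself, where strong acid could cause aggregation, leakage or hydrolysis.

I'd neutralise pH 1 and pH 7 samples, compare their sizes by light scattering, and measure encapsulation using RiboGreen with and without detergent. Then extract the siRNA and transfect equal amounts with a fresh reagent. Full activity would implicate the carrier, while reduced activity would implicate the RNA. After that, test pH 1–3 in finer steps at 37 °C, and move on to pepsin and bile salts. If the particles fail across the fasting stomach's range, try an enteric coating.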